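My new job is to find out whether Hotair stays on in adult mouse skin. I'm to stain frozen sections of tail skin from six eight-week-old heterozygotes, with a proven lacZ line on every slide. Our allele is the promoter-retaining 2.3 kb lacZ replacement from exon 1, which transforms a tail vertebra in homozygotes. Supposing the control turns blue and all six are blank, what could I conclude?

I would be inferring that an RNA is absent from the silence of a stand-in, installed by removing most of the gene. That only works if the stand-in can still be expressed. Deletions can take regulatory or splicing sequences with them, and then silence says nothing about the intact gene.

My control vouches for the chemistry, and the vertebra for disruption of the locus. Neither vouches for reporting. In fact this near-complete Hotair replacement fails even in embryos, where the RNA is present and an allele starting in exon 2 stains properly. Missing first-exon or intron elements are a plausible reason, though untested. I could end up writing "switched off in adults" about a reporter that was never on.

So blank slides would settle nothing. I'll look for the RNA directly, by in situ hybridization on tail skin from eight-week-old wild types, with day 12.5 tail bud as a positive control. If the skin has RNA, I'll blame the allele for any blank staining. Only if the skin lacks it while the tail bud is positive will I report Hotair as undetected at that age.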